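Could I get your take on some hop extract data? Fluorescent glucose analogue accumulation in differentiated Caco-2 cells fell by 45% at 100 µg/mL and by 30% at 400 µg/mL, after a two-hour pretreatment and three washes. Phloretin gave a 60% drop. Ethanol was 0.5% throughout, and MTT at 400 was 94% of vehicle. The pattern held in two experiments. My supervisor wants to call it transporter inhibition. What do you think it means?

I'd call it reduced glucose analogue accumulation for now. Transporter inhibition is plausible, but simple inhibition should grow or plateau with dose, and yours weakens. With two experiments, 45% and 30% may not truly differ. MTT at 400 doesn't clear 100: it can stay high for hours in leaking cells, and hop polyphenols can inflate it.

These are the explanations I'd consider, in order:

1. Damaged membranes are letting probe wash out. Some ethanolic extracts cause more leakage at lower doses, possibly because harmful constituents precipitate at higher ones. Whether hops do this needs testing. Measure LDH release at your full exposure time across twofold dilutions from 400 down to about 6 µg/mL, with vehicle and lysis controls, and add extract to lysate to check for assay suppression. Use only doses below the first that exceeds 10% release.
2. The effect is real but has plateaued. Hop resins and prenylflavonoids are poorly soluble, so 400 µg/mL may deliver no more dissolved material than 100. Look for precipitate by reading cell-free dilutions at 370 nm before and after a brief spin, and measure uptake across the same series.
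3. Retained extract is distorting the signal. Lipophilic constituents can survive three washes, and either quench the probe or add fluorescence that masks the drop at 400. Read treated cells without probe, and spike a fixed amount of probe into treated and vehicle lysates. Correct for any background or quenching.
4. The cells have changed more generally. Two hours allows altered metabolism or transporter trafficking, and washing can remove stressed cells. Normalise to protein, and compare pretreatment with extract added only during a 10 to 15 minute uptake. An immediate effect favours direct inhibition.

Do the LDH and optical checks first, since they take a day and determine whether the other results can be trusted. On the same plate, include 25 to 50 mM D-glucose as a competitor, with mannitol as the osmotic control. This matters because 2-NBDG, if that is your probe, can enter cells independently of glucose transporters, and phloretin is too nonspecific to settle the question.

If glucose doesn't compete, switch to radiolabelled or enzymatically measured 2-deoxyglucose for GLUT activity, or labelled α-methylglucoside with and without sodium for SGLT1. Your supervisor would have a good case if the extract rapidly and dose-dependently reduces uptake of one of those substrates in three independent experiments, with low LDH release in the uptake wells themselves.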